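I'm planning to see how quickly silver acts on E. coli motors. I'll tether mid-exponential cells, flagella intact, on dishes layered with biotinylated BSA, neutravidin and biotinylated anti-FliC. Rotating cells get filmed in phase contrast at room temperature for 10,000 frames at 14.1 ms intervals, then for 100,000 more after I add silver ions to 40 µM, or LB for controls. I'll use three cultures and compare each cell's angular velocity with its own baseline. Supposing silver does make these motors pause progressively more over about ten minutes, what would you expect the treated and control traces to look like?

What the camera records is the orientation of the cell body, so a stopped motor and a mechanically trapped cell can look alike. With flagella intact, I have to consider the antibody catching several filaments. However, a cell anchored at two separate points generally cannot spin, so choosing smooth rotators excludes most of them. A second filament could attach later, but I would expect an abrupt, usually lasting stop, at a similar rate after LB addition. To mimic progressive pausing, attachment would have to become common specifically in silver, and I see little reason for that. If silver did nothing, both groups should show the same occasional dropouts.

Could the sampling hide rotation? At about 71 frames per second, I can follow up to about 35 revolutions per second, comfortably above the roughly 2 to 10 typical of tethered cells. The baseline lasts 141 seconds and the second recording 23.5 minutes, which covers the supposed effect well.

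I would expect treated traces to start near their own baseline, with the usual reversals, and then show increasingly frequent or longer stretches at zero velocity. Cumulative angle would develop lengthening plateaus, and velocity histograms would gain a growing peak at zero. Mean absolute speed would fall over about ten minutes, with timing varying between cells, even if the bursts between pauses stayed fast. Controls should keep rotating near baseline, apart from a brief disturbance on addition, occasional pauses and a few stuck or lost cells. I would compare absolute speed and fraction of time paused, so that reversals do not cancel into apparent slowing.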